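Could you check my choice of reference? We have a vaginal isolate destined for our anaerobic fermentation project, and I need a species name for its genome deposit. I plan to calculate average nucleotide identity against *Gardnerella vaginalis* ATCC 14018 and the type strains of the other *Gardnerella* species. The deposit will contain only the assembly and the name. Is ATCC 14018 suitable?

Yes. ATCC 14018 misleads when it stands in for the species in formate experiments, because it secretes no detectable formate although UPII 315-A does. Your deposit concerns only identity, and the type strain anchors the name whatever it secretes.

Check assembly completeness and contamination, then calculate nucleotide identity and aligned fraction against each type genome. Use the customary species boundary of about 95 to 96% identity. Keep ATCC 14018 as your reference, and deposit the isolate as *G. vaginalis* if that is its best match and clearly exceeds the boundary.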